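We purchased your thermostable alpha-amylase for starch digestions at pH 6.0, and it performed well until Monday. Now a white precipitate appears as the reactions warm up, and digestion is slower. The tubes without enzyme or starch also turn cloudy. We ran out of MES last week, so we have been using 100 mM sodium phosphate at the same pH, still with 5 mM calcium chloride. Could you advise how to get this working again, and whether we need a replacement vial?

You are very unlikely to need a replacement vial. The precipitate is almost certainly calcium phosphate, which becomes less soluble on warming and explains the cloudy tubes without enzyme or starch. It removes the free calcium that stabilises the amylase at high temperature, so digestion slows.

To get running again:

1. Discard the phosphate reaction mixes and any working enzyme dilutions made in them.
2. Return to 50 mM MES at pH 6.0 with 5 mM calcium chloride. Until MES arrives, use 50 mM sodium maleate or Bis-Tris at pH 6.0. Sodium acetate at pH 5.5 to 5.8 is also a workable stopgap, although it buffers weakly at pH 6.0. Avoid citrate and EDTA, which bind calcium.
3. Remake any starch stock prepared in phosphate, and set the buffer pH for your working temperature, since MES and Bis-Tris both drop in pH when heated.
4. Warm a tube of the new buffer with calcium alone to confirm that it stays clear, then run a digestion with a fresh dilution from the original vial.

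The usual rate should return straight away. Please repeat any quantitative digestions run in phosphate, as they may be incomplete. If activity is still low in clear buffer with fresh starch, send us the lot number, storage history and reaction conditions so that we can look into a replacement.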